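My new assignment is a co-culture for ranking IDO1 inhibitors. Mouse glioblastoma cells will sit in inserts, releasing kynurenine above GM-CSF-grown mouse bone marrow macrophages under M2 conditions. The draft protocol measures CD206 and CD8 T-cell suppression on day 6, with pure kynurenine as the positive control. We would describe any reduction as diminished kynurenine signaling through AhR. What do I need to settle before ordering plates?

Day 6 could leave me nothing to inhibit. Kynurenine barely affects these macrophages until days 9–10, and it needs conversion through KMO and kynureninase. I'll compare vehicle, kynurenine and its faster-acting product quinolinate, both at 20 µM, with and without the KMO inhibitor UPF648, checking viability and that medium quinolinate falls. If only kynurenine loses activity, conversion is required, whether quinolinate or an earlier intermediate does the work. Co-culture timing might differ, so I'll pilot days 6 and 10 before ranking inhibitors, and leave AhR out of our description.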